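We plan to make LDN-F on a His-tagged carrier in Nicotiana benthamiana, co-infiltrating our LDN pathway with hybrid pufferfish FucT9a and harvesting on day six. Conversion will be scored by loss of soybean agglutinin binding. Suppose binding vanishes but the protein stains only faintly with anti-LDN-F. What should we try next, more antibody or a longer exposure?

Before changing either, notice that your score never detects the product itself. When several materials move a readout in the same direction, assigning the whole change to one exaggerates it. People extracting magnetic particles from bacteria meet this when they measure yield as total iron: a worse extraction can score higher, probably because unbroken cells bring their iron along.

Your lectin ignores both GalNAc masked by fucosylation and antennae with no GalNAc. You could therefore blame a good antibody for a poor product. This FucT9a is known to give limited LDN-F alongside substantial fucosylated terminal GlcNAc, although how that arises is unsettled.

Look for that side product next. Release the glycans with PNGase A and take mass spectra before and after digestion with β-N-acetylglucosaminidase plus β-N-acetylhexosaminidase. Both fucosylated antennae survive, but the one lacking GalNAc is 203 Da lighter. If it is abundant, switch to Schistosoma mansoni FucTD or FucTE, which give mostly LDN-F. They suppress lectin binding too, so confirm the improvement with fresh spectra.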